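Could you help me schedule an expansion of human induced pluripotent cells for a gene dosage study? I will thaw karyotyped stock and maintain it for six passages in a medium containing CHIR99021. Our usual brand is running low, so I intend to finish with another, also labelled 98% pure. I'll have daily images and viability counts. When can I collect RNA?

Your mid-expansion change of CHIR99021 brand matters most. Rat ES cells can become about half aneuploid within a few passages of such a switch while looking healthy, even with equivalent purity labels. Human cells may or may not follow, so test yours first. Grow one unexposed vial as two cultures, one per brand, for at least three passages. Karyotype roughly 55 metaphases apiece and put a 95% confidence interval on the euploidy difference. Collect RNA using your established brand unless the newcomer meets your threshold and that interval excludes a loss you couldn't accept.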